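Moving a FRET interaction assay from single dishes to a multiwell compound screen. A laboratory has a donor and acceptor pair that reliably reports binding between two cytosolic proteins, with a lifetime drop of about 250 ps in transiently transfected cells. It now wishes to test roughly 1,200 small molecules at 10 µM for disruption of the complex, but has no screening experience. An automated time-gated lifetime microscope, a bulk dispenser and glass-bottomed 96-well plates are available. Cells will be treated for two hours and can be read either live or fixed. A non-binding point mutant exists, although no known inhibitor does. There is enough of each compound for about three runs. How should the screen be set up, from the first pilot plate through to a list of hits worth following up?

Start by showing that the non-binding mutant, standing in for complete inhibition, separates reliably from wild type. Ideally, make stable lines with the acceptor in excess. Otherwise, transfect in bulk before dispensing about 15,000 cells per coated well.

Fill a pilot plate with interleaved wild-type and mutant wells, plus donor-only wells, all at the screening DMSO concentration, ideally 0.1%. Image four to six fields per well and treat wells as replicates. Aim for Z′ above 0.5 on three days, which requires standard deviations below about 20 ps. If it falls short, image more cells and narrow the accepted expression range.

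Compare live and fixed plates. Fix if the window survives, since this keeps exposure at two hours: use 4% formaldehyde for 15 minutes and read in PBS. Otherwise, stagger dosing and read live.

With 80 compounds and 16 controls per plate, each run takes 15 plates. Transfer compounds by multichannel pipette from intermediate dilutions. Run twice on different days with altered positions, reserving the remainder for confirmation.

Before subtracting background, flag wells with unusual brightness or signal between cells. Fluorescent compounds add their own decay, mimicking or hiding inhibition, and some may survive fixation and rinsing. Check suspects and hits on identically processed untransfected cells. Assess appreciably fluorescent compounds by another method, since treated donor-only wells cannot reliably correct a bias that varies with donor brightness.

Normalise within plates and select compounds that raise lifetime by over three robust standard deviations in both runs. Inspect images for toxicity and acceptor loss, then counterscreen against donor-only cells and a tethered donor-acceptor fusion to remove optical artefacts. Repurchase survivors for eight-point dose responses and an independent test such as co-immunoprecipitation.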